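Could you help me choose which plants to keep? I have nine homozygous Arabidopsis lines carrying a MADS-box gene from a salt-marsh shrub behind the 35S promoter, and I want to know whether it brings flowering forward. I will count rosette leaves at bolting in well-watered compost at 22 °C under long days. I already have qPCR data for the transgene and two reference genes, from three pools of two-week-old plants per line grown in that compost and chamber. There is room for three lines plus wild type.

Rank the lines using the qPCR data you already have. For each pool, calculate ΔCt = Ct(transgene) − mean Ct(references), then average the pools for each line. The lowest values mark the strongest expression, so keep three independent lines from that end.

Such a ranking can mislead when expression is measured in untreated plants and the phenotype is scored under salt, drought or another stress. The treatment can alter promoter activity or RNA stability, leaving little transcript when it is needed, and lines must then be chosen from stressed samples. Your gene comes from a salt-marsh species, but you will score flowering in the same well-watered conditions that supplied your RNA. Your measurements already describe the plants you will test, and a stress series would add nothing to this choice.

Sow the three lines alongside wild type, randomize pot positions, and record both leaf number and days to bolting. Look for a shift shared by independent lines, since a change in just one could come from its insertion site.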